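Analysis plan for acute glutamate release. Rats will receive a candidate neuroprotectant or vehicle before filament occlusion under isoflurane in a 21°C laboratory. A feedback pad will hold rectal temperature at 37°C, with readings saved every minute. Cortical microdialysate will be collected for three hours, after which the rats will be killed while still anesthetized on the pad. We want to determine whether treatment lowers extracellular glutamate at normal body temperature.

The usual approach takes the pad record as evidence of normothermia, and its flaw is that the record ends with surgery. Rats that wake from isoflurane in unwarmed 21°C cages can fall to about 34.5°C within roughly 45 minutes, even on vehicle. Here, however, the animals never wake or leave the pad, so the record covers the whole experiment. We will therefore proceed as usual. We will confirm that the saved readings stayed near 37°C, calculate each rat's area under the glutamate curve, and report the difference between groups with its confidence interval.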